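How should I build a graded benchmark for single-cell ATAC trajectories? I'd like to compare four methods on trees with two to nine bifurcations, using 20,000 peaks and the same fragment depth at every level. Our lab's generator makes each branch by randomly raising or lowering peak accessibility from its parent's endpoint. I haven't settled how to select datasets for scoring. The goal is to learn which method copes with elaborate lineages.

Best answer: Sparsity is everyone's first concern with ATAC, but with depth fixed, your larger trees won't be handicapped by fewer fragments per cell.

Look at what the generator guarantees. It records who descends from whom, yet has no rule that distant relatives must end up looking different. Under that kind of scheme, accidental resemblances can build up as the family expands, and a method that infers connections from similarity gets penalized for finding them.

With your data, two remote branches might sit together once the peaks are reduced to a few components. Scores on the largest trees would then understate some methods' ability to follow cleanly separated lineages. This is only a suspicion for your generator, since it depends on the shifts and the reduction.

It is established for expression data from Splatter's paths mode, where added bifurcations bring more short-circuits between non-adjacent segments and some methods lose far more accuracy than others. So select datasets by measured separation, before seeing any scores. Build nearest-neighbour graphs from normalized accessibility and from each embedding, and record the fraction of edges between branches without a shared branchpoint. The measure isn't validated, but overlap everywhere would implicate the generator, while overlap in one embedding would implicate that embedding. Use the levels with little overlap for your main comparison and report the remainder separately. Finally, repeat it with a simulator built on a different principle, applying the same screen and keeping cells per branch constant.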